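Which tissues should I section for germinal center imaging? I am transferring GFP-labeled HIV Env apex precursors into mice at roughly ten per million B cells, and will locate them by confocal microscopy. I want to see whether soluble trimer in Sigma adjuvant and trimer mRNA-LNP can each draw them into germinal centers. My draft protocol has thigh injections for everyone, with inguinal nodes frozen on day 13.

Using one injection site is customary, but it could leave your protein sections without green cells even if the trimer is good. With Sigma adjuvant, apex trimer may scarcely engage rare precursors intramuscularly despite working intraperitoneally at that dose. No microscope can recover cells that were never recruited.

Deliver your 10 μg of protein intraperitoneally and section spleen. Your thigh protocol suits the mRNA and a third, protein route-control group. That control is worth having, since the effect is established for just one formulation. Interpret differences between formats as differences between whole regimens.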